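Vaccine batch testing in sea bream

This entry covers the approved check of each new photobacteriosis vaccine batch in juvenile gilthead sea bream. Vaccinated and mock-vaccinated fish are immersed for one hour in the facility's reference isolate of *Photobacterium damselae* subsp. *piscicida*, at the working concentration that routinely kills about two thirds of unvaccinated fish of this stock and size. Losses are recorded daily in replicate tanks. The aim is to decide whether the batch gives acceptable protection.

Immersion can fail when the bacterium has little chance to cross the skin. This happens with two-minute baths of intact yellowtail kingfish, where mortality remains low and uneven across doses unless a small tail cut is made first. Our hour-long exposure already produces suitable control mortality in these bream, so entry is adequate. Use the standard bath and leave the fish unwounded.

1. Confirm that the fish are healthy and within the usual size range, and that approval is current. Susceptibility changes with size, so the working concentration applies only to comparable fish.
2. Code the groups so that the operator cannot identify them. This prevents bias in handling and in decisions about euthanasia.
3. Prepare the bath at the working concentration and take a sample for plate counts, because turbidity alone does not measure live bacteria.
4. Immerse both groups for the full hour with aeration, at the same density and temperature. Shortening the bath changes the exposure on which the dose is based.
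5. Transfer the fish gently to their randomly assigned replicate tanks, so that tank differences can be separated from vaccine effects. Record any dropped or scraped fish, since injuries may increase susceptibility.
6. Hold a group bathed in sterile seawater on a separate supply. These fish reveal losses caused by handling alone.
7. Inspect the tanks at least twice daily. Euthanize moribund fish to limit suffering, and count them as deaths.
8. Test casualties and survivors by kidney culture and PCR to confirm the cause of disease and detect carriers.
9. Check that control mortality is roughly 60–80%, which leaves room to show protection. If it is not, review the plate counts, temperature and fish size before judging the batch.
10. Calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality), and compare it with the acceptance limit set beforehand.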